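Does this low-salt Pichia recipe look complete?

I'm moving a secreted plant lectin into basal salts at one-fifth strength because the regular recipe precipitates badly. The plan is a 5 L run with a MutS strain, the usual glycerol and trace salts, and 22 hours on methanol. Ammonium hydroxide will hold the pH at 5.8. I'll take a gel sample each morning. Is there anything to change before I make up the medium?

Add 5 to 6 g/L ammonium chloride before you adjust the pH and inoculate, even though you are titrating with ammonia.

Your starting ammonium comes from neutralizing the phosphoric acid. Cutting the acid to a fifth therefore cuts that reserve from roughly 350 mM to 70 mM, the nitrogen in only 12 g/L of dry cells. The controller follows acidity and may not keep it topped up. The supplement puts back about 100 mM.

Without it, proteolysis can start abruptly and destroy all your lectin between two morning samples. Nitrogen starvation may release proteases, but that is unproven, and the remedy rests on limited process experience.

To check your own run, measure ammonium and save supernatant every few hours once the glycerol feed starts. Add more early if ammonium heads toward zero. Use reducing gels, because disulfides can hold cleaved protein together, and harvest when intact lectin peaks.

Expect about 12 mS/cm more initial conductivity, so dilute or diafilter before any ion exchange step.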